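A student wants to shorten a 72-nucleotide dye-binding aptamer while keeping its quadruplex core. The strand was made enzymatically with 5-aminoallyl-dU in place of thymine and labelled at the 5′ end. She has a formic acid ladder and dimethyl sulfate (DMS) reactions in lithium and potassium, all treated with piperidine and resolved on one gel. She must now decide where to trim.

**Which residues must she account for before locating the core?**

She must count A, G and aminoallyl-dU (X) in the ladder, and G and X in the DMS lanes. Both treatments cut at X, where thymine would leave a gap.

**How could a conventional reading spoil the truncation?**

Suppose she passes two X bands while counting up a DMS lane. Calling them guanines places the start of the core two guanines too far towards the 3′ end, so her 5′ trim could remove essential residues. An X beside a protected tract could also make it appear exposed and dispensable.

**How should she set the boundaries?**

She should anchor on a recognisable cluster and match bands to the sequence with every X included. After background subtraction and normalisation to lane totals, she calculates 1 − (potassium intensity / lithium intensity) for guanines alone, trims outside the protected tracts, and retests binding. Since X cleavage is only lightly documented, she can check doubtful bands by their absence from a thymine-containing copy.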